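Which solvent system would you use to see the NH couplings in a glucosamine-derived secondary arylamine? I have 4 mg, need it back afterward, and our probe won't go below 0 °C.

I'd use dry DMSO-d6 at 25 °C. It dissolves unprotected sugars well and usually slows exchange enough to resolve NH couplings without cooling. It freezes at about 19 °C, so keep the probe above that.

Sample preparation matters most, because traces of acid catalyze arylamine NH exchange. If the compound has seen TFA, formic acid or acetic acid, neutralize and desalt it on C18 first so that you have the free amine. Lyophilize from H2O, since D2O would replace the proton you want, and dry overnight under vacuum. Then dissolve 1 to 2 mg in 0.55 mL from a fresh ampoule, keeping the rest in reserve.

Look around 5 to 6.5 ppm, or nearer 8 to 9 ppm if there's an ortho carbonyl. The hydroxyls will be split too, so identify the NH by its COSY peak to the proton or protons on the nitrogen-bearing carbon. Read the couplings from a 1D with a 3 to 4 second acquisition and no line broadening. Warming by 10 °C often resolves an overlap.

To get it back, dilute at least twentyfold with water, load onto conditioned C18, wash with water and elute with aqueous acetonitrile. Graphitized carbon is better if it's very polar, and keep the flow-through until you've confirmed recovery. Repeated lyophilization from plenty of water also works, more slowly.

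If the sugar is protected, CD3CN is more convenient because it simply evaporates. Avoid aged CDCl3, which is often acidic.

If you need couplings that reflect the aqueous conformation, use 90% H2O/10% D2O at 2 to 5 °C, with minimal buffer and WATERGATE or jump-return suppression. The mildly acidic conditions used for peptides speed up exchange of this NH, and its best pH may be above 9. Screen up to about 10 and check that the CH shifts match those near neutral pH. Skip the alkaline conditions if the sugar has a free reducing end, which can epimerize or degrade. Water is most promising when an ortho carboxylate or carbonyl hydrogen bonds to the proton.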